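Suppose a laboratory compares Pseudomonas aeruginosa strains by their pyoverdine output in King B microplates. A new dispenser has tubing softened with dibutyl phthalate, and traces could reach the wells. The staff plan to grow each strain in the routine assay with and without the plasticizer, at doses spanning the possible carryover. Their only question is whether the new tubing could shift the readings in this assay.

A plasticizer's effect on pyoverdine can depend on how the cells are grown. In one P. aeruginosa strain, and possibly others, certain plasticizers do nothing detectable in King B microplates yet cut the pigment by about 20–80% at 1 mM in M9 succinate flasks. Anyone wishing to take a negative beyond the plate should therefore repeat the top dose in M9 succinate, in shaken flasks one-tenth full.

Here, however, the King B plate assay is itself the subject of the question. A response in flasks would have no bearing on its readings, so the planned comparison is the right one.

Prepare replicate treated and solvent-matched wells from one inoculum per strain, and incubate and read them by the routine protocol. Include wells with plasticizer but no cells, because droplets could add to the absorbance. Examine pigment and growth readings separately before taking their ratio. If the differences stay within the assay's accepted tolerance, record that dibutyl phthalate does not detectably disturb this assay at those doses, and accept the tubing.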